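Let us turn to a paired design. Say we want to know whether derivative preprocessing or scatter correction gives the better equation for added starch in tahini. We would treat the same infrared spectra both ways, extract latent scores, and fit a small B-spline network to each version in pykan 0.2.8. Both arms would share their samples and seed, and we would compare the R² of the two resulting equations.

It looks perfectly controlled, doesn't it? But you could run one arm against itself and find a winner. On tahini spectra, symbolic conversion can give a first-rate equation or a hopeless one from the very same seed, even while the network's score repeats to six decimals. Sharing a seed does not cancel that variation.

So give each arm ten seeds, and at three of those, including the one destined for your paper, do about six runs. Save the equations as you go. Show me two spreads per arm, within seeds and across them, and tell me how many conversions failed.

Now ask two things of each equation on validation samples. How well does it predict starch? And how well does it follow its network? That second quantity is fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², for equation predictions e and network predictions n. You can call anything below 0.5 a failure.

If one arm's advantage stands clear of both spreads, prefer it. Otherwise, declare no winner, and take the best-validated saved equation to the test set.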